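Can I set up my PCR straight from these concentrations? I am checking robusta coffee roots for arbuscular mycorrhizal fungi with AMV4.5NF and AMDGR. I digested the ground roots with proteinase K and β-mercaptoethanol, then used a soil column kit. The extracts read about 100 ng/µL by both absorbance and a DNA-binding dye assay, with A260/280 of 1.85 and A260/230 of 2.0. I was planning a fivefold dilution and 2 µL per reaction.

Yes, go ahead with that plan.

Absorbance becomes a poor guide with coffee roots when phenolics and other ultraviolet-absorbing compounds come through the extraction. The concentration is then inflated, A260/280 can sink to about 1.1, and people throw away kit extracts that would have amplified after dilution. In that situation you would let a trial PCR overrule the ratios.

Your dye assay agrees with your absorbance reading, however, and both ratios are normal. There is no sign of extra absorbing material, so you can take the concentration at face value and treat these as ordinary clean extracts.

Mix 10 µL of extract with 40 µL of water to get 20 ng/µL. Using 2 µL then delivers about 40 ng of total DNA to a 25 µL reaction. Include your usual positive and no-template controls, and look for a distinct product near 300 bp. Much of that DNA is from the plant, so the band will still depend on how much fungus is present. Sequence the product if you need to confirm its identity. Nothing you describe calls for further cleanup.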